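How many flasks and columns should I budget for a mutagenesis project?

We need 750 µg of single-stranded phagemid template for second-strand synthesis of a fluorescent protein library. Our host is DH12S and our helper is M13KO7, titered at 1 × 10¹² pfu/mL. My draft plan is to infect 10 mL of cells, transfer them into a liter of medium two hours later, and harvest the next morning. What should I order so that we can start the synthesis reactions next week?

Most people would budget from the final liter, expecting daughter cells to keep secreting particles. With DH12S and M13KO7, however, yield tracks the number of cells initially infected, and your transfer could leave no detectable template. Infect at the final volume, near OD600 0.6. Infecting at 0.05–0.1 gives several times less, and surplus helper will not compensate.

A good 200 mL culture can yield over 300 µg, so budget three flasks plus a spare. Allow one high-capacity anion-exchange midi column each, checking its rating. Avoid fuller flasks, which aerate poorly.

1. Grow each 200 mL culture in 2xYT with phagemid selection, in a 2 L baffled flask at 37 °C and 225 rpm, to OD600 0.6.
2. Add helper at a multiplicity of infection (MOI) of 3–5, using pfu = MOI × OD600 × 8 × 10⁸ × mL. MOI 3 takes about 0.3 mL of your stock per flask.
3. Incubate for 30 minutes without shaking, then 90 minutes with shaking.
4. Add kanamycin to 75 µg/mL and shake overnight, undiluted.
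5. Digest the particles from 1 mL in 50 µL of TE with 0.1% SDS and 100 µg of proteinase K for an hour at 42 °C. Confirm a strong phagemid band on 0.7% agarose.
6. Precipitate the cleared, filtered supernatant with 0.2 volumes of 30% PEG-8000 in 3 M NaCl for at least an hour at 4 °C.
7. Pellet the particles, lyse in 2% SDS at 70 °C for 20 minutes, add plasmid-kit neutralization buffer, and clarify.
8. Purify by anion exchange, aiming for A260/A280 near 1.8. Silica or phenol-chloroform alone can give template that performs poorly in second-strand synthesis.

Other labs' results on density and dilution are mixed, so check both in small cultures with step 5 before ordering.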